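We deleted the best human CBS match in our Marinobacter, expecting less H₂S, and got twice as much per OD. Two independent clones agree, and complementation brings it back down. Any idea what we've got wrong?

Probably nothing, since two clones and complementation make the result convincing. My bet is that you deleted a sulfide consumer. Human CBS is related to the bacterial cysteine synthases CysK and CysM, which combine sulfide with O-acetylserine, so the best match is often one of those.

- Most likely, sulfide that would have become cysteine now escapes. Cysteine shortage may also induce sulfate assimilation, adding to the overflow.
- If it is a true CBS, its loss could divert homocysteine to another enzyme that releases H₂S.
- If the mutant grows differently, dividing accumulated H₂S by final OD could exaggerate the effect, so compare rates during exponential growth.

Start by comparing the protein with characterized CysK, CysM and CBS enzymes and checking neighboring genes. Then grow the parent, mutant and complemented strain in defined marine medium with sulfate, with or without about 0.5 mM cystine or homocysteine. An excess on sulfate alone that shrinks with cystine suggests assimilation overflow, whereas a gap widened by homocysteine suggests diversion. Compare strains within each medium, since supplements can themselves yield H₂S. Normal growth on sulfate would not exclude a cysteine synthase, because paralogs often compensate.

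If that is ambiguous, test purified protein for cysteine formation from O-acetylserine and sulfide. For a low-H₂S strain, better targets are cysteine desulfhydrases or mercaptopyruvate sulfurtransferase.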